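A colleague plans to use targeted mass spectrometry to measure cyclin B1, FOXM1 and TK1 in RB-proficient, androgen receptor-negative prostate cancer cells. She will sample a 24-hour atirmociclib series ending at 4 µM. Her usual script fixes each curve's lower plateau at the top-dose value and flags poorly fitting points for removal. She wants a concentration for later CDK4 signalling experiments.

The script could discard the best-suppressed samples, since several E2F-regulated proteins climb partway back at 4 µM in such cells. Inhibition of other CDKs might shift cells into G2/M, or another target might alter protein synthesis or breakdown. She should plot every dose unconstrained and compare the top with lower doses by blot and DNA content, including RB-deficient cells and a more selective inhibitor, with growth measured alongside. If proteins rebound, G2/M grows or RB-deficient cells are inhibited, she should adopt a lower concentration that combines marker suppression with G1 arrest.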